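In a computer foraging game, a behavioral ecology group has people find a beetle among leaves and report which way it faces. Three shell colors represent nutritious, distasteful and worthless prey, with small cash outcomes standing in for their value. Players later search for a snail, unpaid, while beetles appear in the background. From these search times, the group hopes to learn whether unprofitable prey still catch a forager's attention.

Start from what a player gains by finding a beetle. If C is the expected payoff for a correct report and M that for a miss, the incentive is I = C − M. With C = −5 cents and M = −15, I = +10, so supposedly bad prey are worth finding.

Costly attention requires C < M. Fix M = 0 for all errors and timeouts. Let a correct report lose 10 cents with probability p and otherwise win 10, giving I = 10(1 − 2p). Choosing p = 0.8 gives −6 for distasteful prey, and p = 0.2 gives +6 for nutritious prey. Worthless prey pay zero.

A perfect optimizer would abandon distasteful beetles. People who know only that cash is at stake tend to carry on, though this game needs piloting to confirm it.

Next, successes equal presentations times accuracy, so slightly lower accuracy means fewer chances to learn. Always presenting the shell color with the fewest successes, with random tie-breaking, holds the counts within one.

Lastly, intentionally passing over a beetle requires spotting it, which predicts later capture. Ask players what explained their earnings, and test whether mentioning color interacts with distractor type. If both that interaction and capture by distasteful prey are absent, withholding becomes less plausible, though still possible.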